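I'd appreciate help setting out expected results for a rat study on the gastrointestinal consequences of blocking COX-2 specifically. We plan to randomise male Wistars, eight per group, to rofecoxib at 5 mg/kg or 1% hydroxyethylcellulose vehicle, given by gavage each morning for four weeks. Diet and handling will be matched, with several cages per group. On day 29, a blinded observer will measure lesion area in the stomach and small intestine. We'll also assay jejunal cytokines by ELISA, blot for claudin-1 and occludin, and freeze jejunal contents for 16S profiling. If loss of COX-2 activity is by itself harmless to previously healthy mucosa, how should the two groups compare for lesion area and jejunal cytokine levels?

The choice of rofecoxib matters here, because many NSAIDs injure the gut through COX-1 inhibition and through direct irritation by an acidic drug. Either could produce lesions even if losing COX-2 were harmless. Rofecoxib, however, is non-acidic and highly selective, and at 5 mg/kg it should inhibit COX-2 while leaving the protective prostaglandins made by COX-1 largely intact. Neither route to injury is likely to contribute appreciably.

The two groups should therefore look essentially the same. Lesion area should be zero or close to it in both the stomach and small intestine, and any occasional mark from gavage should be equally likely with vehicle. Jejunal cytokines such as TNF-α, IL-1β and IL-10 should sit at baseline in both groups, with overlapping values and no consistent shift. You wouldn't expect the drug to lower them much either, since healthy mucosa has little inflammation to suppress.

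Report the number of rats with lesions and the treated-minus-vehicle differences with confidence intervals, allowing for cage, so readers can see how large an effect you have excluded.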